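Near the mouse midbrain's midline lie neurons that glow with the dopamine-cell reporter Pitx3-eGFP, yet have little or no dopamine machinery. Sorting on that glow mixes their RNA into the supposed dopamine profile.

In inflamed mouse skin, standard macrophage markers also appear on cells that probably have another origin, so macrophages get overcounted. In each case, unexpected cells satisfy a trusted definition.

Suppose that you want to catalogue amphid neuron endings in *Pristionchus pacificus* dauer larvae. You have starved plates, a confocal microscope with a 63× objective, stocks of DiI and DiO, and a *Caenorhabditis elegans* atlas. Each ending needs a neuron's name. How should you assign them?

Matching dye to atlas would export a definition across both species and stage. An unexpected filled neuron would inherit another's name, as the false macrophages do, and its ending would look like evolutionary novelty.

In adults, the dorsal DiI trio resembles the atlas's ASK, ADL, ASI but is most likely ADF, ASK, ADL, probably because uptake differs between homologs. Dauers may differ again, so rebuild the map.

1. Find ADL, whose axon bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally.
2. Place the other cells relative to it, recording each dye separately.
3. Compare with *Ppa-odr-7* (ADF and AWC) and *Ppa-odr-3* (ASK and putative AWA), checking their patterns in dauers.
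4. Trace the endings last, testing whether the putative ADF has the adult's two cilia on a bulbous base.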